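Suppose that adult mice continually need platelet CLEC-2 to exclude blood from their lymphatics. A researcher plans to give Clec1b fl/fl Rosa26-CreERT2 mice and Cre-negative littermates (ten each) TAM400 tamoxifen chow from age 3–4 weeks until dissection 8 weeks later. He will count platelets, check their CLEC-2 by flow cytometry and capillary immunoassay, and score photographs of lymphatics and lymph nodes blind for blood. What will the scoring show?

Tamoxifen does more than activate Cre. It can dampen inflammation and alter platelet responses, so it could conceivably hide the phenotype. However, blood entry after CLEC-2 loss reflects failure of platelet sealing at lymphovenous junctions and lymph node venules, and needs no inflammatory trigger. Reduced lymphocyte traffic might soften nodal bleeding, but concealment would require almost complete suppression of leakage for weeks, which is unlikely. Any platelet inhibition would tend to favour bleeding, and the controls receive the same drug.

The chow is also unpalatable, and weanlings may eat little at first, slowing both growth and deletion. This would matter if enough CLEC-2-positive platelets persisted to maintain the seal. Eight weeks of feeding, against a platelet lifespan of about five days, should leave several weeks of deficiency. Flow cytometry will reveal a residual positive population, and the immunoassay will check for remaining protein.

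Activated CreERT2 can itself injure marrow, an effect that Cre-negative littermates do not share. Causing bleeding by that route would require severe thrombocytopenia, which is unlikely to be sustained and would appear in the counts.

Given the supposed continual requirement, the scoring should show blood in the Cre-positive mice, with reddened lymph nodes and blood-tinged lymphatics, probably clearest in the mesentery and intestine. Severity will vary between animals, while Cre-negative littermates should score at or near zero. With CLEC-2 loss confirmed and platelet counts adequate, that difference can reasonably be attributed to the deletion.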